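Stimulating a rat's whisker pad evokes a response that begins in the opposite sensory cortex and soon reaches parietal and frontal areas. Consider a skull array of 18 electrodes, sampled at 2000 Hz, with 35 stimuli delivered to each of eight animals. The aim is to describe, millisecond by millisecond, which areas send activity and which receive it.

Estimate connectivity within epochs before averaging across them. Although a single General Linear Kalman Filter spanning all epochs appears economical, fast sampling demands many lags, and at constants near 0.02 the shared model readily overfits. Sensory cortex may then become indistinguishable from other senders. Small residuals offer no reassurance, and adjusting order alone is unlikely to help.

For delays up to 4 ms, take eight lags, erring slightly higher when information criteria disagree. Set both adaptation constants to 0.02–0.05 and filter every epoch independently. Evaluate A(f,t) = I − Σ_r A_r(t)exp(−2πifr/2000), where A_r contains the lag-r weights. The connection from j to k is |A_kj|²/Σ_m|A_km|², averaged over epochs and the analysis band. Expect some peak delay, and diminishing returns beyond roughly 20 epochs.

Joint estimation suits questions of exact timing with known timescales, after antialiased reduction to about 500 Hz and a proportional cut in order.

All these values are provisional. Try neighboring ones, and require sensory cortex's outflow advantage over its nearest rival to have a 95% bootstrap interval above zero across rats.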